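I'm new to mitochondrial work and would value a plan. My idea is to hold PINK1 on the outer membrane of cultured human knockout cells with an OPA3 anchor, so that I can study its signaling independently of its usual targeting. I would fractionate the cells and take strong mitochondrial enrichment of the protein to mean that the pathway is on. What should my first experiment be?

Make phospho-Ser65 ubiquitin your readout, because enrichment does not establish signaling. In one human HEK293 line, OPA3-anchored PINK1 piles up but remains inactive, even after depolarization. Labs report differing results, so test yours against wild type and kinase-inactive D384A, with and without 10 µM CCCP for 3 hours. Alongside them, express HSP60 residues 1–27 attached to PINK1 kept whole from Ile111 onward. Expect roughly wild-type phosphorylation from this fusion after CCCP and none from the anchored one, and on that result continue with the HSP60 construct in depolarized cells.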